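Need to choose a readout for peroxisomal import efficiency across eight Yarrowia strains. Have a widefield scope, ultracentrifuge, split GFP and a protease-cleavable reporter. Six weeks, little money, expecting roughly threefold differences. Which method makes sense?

I'd use the cleavable reporter with a cytosolic protease and image the half that loses the signal, which must be fluorescent. A western could miss threefold differences, because the protease can probably ride into peroxisomes and keep cutting.

- Integrate it at the same locus in each strain, and image three cultures at matched growth phase.
- Plot the imported fraction, roughly Bv/(Bv + 1 − v). B is background-subtracted peroxisome to cytosol brightness, and v is the peroxisomal share of cell volume, estimated per strain.
- A no-signal control should be diffuse and a no-protease control punctate. Blot the no-signal control in every strain, quenching in TCA, since protease levels may differ.
- Spend the first two weeks checking that your widefield separates a weak from a strong signal in one strain, since haze compresses ratios.

Switch to split GFP if that fails, normalising to cargo expression. Save fractionation for confirming the extremes, because peroxisomes leak and eight strains would be slow.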